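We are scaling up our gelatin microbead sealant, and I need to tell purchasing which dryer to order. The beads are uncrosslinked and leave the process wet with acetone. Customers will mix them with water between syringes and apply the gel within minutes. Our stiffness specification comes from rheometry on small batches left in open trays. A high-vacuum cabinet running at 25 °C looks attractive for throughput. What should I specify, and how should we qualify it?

Order a ventilated, solvent-rated cabinet that holds 25 °C and about 25% relative humidity at atmospheric pressure, with enough tray area to dry thin layers for 24 hours. Seal the beads once their mass is steady, and do not add a vacuum stage.

High vacuum looks harmless because it is cool, but it can make the powder several times slower to wet. Your sealant forms when shear sticks hydrated beads together, so customers could finish mixing with a gel below specification. An hour in water beforehand restores stiffness and should be routine for any vacuum-dried lot, but your users cannot wait that long.

Qualify the dryer on performance as well as weight. Look for a 20 µL droplet to vanish in about a second, then mix 400 mg with 1.6 mL of water and measure the modulus immediately. Match your original cycle count, bead size and trapped air.

Moderate vacuum and freeze-drying remain untested. Before buying either, request a sample, time the droplet, and compare immediate mixing with a 60-minute soak in triplicate.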